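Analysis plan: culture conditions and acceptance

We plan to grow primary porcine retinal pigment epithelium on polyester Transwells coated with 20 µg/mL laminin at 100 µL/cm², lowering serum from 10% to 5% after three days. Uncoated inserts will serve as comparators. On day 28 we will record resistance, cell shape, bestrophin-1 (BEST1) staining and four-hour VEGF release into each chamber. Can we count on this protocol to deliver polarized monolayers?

It is the right default, but it carries no guarantee. With serum held at 10%, laminin supports basolateral BEST1 at day 28. That localization remains to be shown at 5%, so it will be our acceptance test. We will image 10 µm cryosections at 63× and require basolateral intensity per area, divided by apical intensity per area, to exceed one.

We do not expect clear basal VEGF bias. Laminin cultures of this age lack it at either serum level, and uncoated inserts may score better. We will report VEGF as amounts, multiplying concentration by volume, and an even split will not count as failure.

Lowering serum should give about three times the resistance of laminin maintained in 10%, although that baseline itself can shift threefold from run to run. Survival is somewhat better, but around one culture in five will fall short of confluence.

We will therefore seed 25 laminin inserts to obtain about 20, and accept the protocol on BEST1 position, resistance and morphology together.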